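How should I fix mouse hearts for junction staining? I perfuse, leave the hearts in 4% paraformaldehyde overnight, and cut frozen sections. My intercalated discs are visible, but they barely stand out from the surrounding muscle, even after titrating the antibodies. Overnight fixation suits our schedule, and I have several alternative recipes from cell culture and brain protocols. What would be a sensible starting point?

**Best answer:** Start with 3% glyoxal in PBS, with no acetic acid or ethanol. Glyoxal recipes for cells and brain include acid, but in heart even 0.8% can cost you most of your N-cadherin contrast. You could end up no better off than now. The 9% glyoxal/8% acetic acid version also shrinks the fibers.

For 40 mL, mix 3 mL of 40% glyoxal with 37 mL PBS and note the pH. Perfuse the left ventricle with PBS, then fixative, and immerse overnight at 4°C. Wash, give the heart one night each in 15% and 30% sucrose, then freeze and cut. Before blocking, permeabilize for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

The evidence is limited, so check your antibodies by drawing intensity profiles across discs and dividing peaks by valleys. Include both 15-minute and overnight paraformaldehyde controls, because the overnight one alone is easy to beat. If you want to try acid or ethanol, add each separately and keep it only if it helps.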